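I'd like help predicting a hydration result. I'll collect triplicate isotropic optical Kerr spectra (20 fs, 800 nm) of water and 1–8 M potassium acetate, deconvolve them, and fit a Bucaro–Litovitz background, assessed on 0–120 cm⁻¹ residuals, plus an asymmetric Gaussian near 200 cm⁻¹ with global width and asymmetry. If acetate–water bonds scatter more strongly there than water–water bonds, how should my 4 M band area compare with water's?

Let's follow the signal from the bonds to the fitted area. Stretching a hydrogen bond modulates the polarizability, but we detect only the change in its orientational average. Water's familiar band near 180 cm⁻¹ is largely depolarized, so most of it gets left behind when we select the isotropic response. Our reference will be mainly a smooth collision-induced background with little distinct band.

Now we add acetate. At 4 M, water falls from 55 M to roughly 44 M, so could we lose more signal than we gain? Each carboxylate accepts roughly five or six hydrogen bonds, giving around 20 M of acetate–water bonds. These replace a broadly comparable number of water–water bonds that contributed little in this channel. Some acetate sites go to potassium, but with about eleven waters per formula unit, most should stay hydrated. On your premise, we come out ahead.

Next we pass through the instrument. A 200 cm⁻¹ vibration has a period of about 170 fs, so 20 fs pulses retain roughly 90% of its amplitude, and deconvolution restores the rest. We do need a common intensity scale, since normalizing each spectrum to its own maximum would discard the comparison.

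Finally, the fit divides the intensity between background and band. Could the Bucaro–Litovitz tail swallow our gain? Judging it on 0–120 cm⁻¹ means extrapolating beneath the peak, and it may take some of the band's low-frequency wing. However, a smoothly decaying tail cannot absorb a distinct hump at 200 cm⁻¹. That error matters mostly for water's small amplitude. With width and asymmetry shared, area simply follows fitted height.

So we should expect the 4 M band area to be clearly larger than water's, which may be close to zero. We should report the difference in area, because a ratio to that small, background-sensitive value would be unstable.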